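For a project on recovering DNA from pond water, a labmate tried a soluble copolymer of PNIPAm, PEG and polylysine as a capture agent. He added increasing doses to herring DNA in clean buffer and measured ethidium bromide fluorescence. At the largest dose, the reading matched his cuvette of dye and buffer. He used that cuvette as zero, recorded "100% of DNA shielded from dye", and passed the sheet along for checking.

That 100% could conceal a sizeable amount of accessible DNA. Such polymers can quench ethidium directly, perhaps by a quarter, pushing the true zero below his cuvette's reading. The size of the effect is poorly established, so he must measure it himself.

He should repeat the series with an identically handled polymer-and-dye blank, lacking DNA, at every dose. He should subtract each blank from its own sample, divide by the difference between free DNA with dye and dye alone, and multiply by 100. That percentage, the relative dye accessibility, belongs on the sheet.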